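Dear student,

A hasty reader takes a strong, repeatable fluorescence signal as a measure of how much two vesicle populations have fused. But exchange which population carries which probes, and the signal can shrink, possibly because dyes transfer without fusion. Replicates in one orientation never expose this.

Brain imagers meet something similar when matching neural network layers to auditory regions. The winning layer holds across listeners but changes with the comparison metric, because one metric reweights features and the other doesn't. In both fields, the repeats leave an influential choice untouched.

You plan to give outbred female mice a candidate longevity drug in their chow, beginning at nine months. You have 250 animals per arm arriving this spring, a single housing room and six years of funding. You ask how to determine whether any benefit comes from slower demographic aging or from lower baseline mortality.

Your untouched choice would be the spring cohort. Gompertz intervals calculated from it would omit differences between cohorts, making either verdict look firmer than it is. Unlike those researchers, you need more than a swapped label or a second analysis.

A drug's hazard ratio can replicate while its division between slope and baseline changes sharply, however significant that division first appeared. Lead with the Cox hazard ratio and survival curves. Then start an independent cohort with fresh controls, fit each from treatment onset, and compare both parameter changes. Classify the drug only if their direction and size recur. To call either parameter unchanged, you will also need narrow intervals around zero.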